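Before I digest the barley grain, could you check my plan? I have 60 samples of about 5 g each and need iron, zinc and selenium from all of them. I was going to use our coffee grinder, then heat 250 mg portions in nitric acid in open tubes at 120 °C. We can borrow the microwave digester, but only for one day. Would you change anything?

I'd change two things: use the microwave for the digests, and keep the grain away from the steel coffee grinder. Open tubes can lose selenium, particularly if they char or run dry, and steel can add iron.

Rinse the grain briefly in deionised water, dry it at about 50 °C, and mill each whole sample in zirconia or agate, cleaning between samples. If the coffee grinder is your only option, first compare ground and whole grain digests from a few samples to see whether it adds measurable iron. Measure moisture on separate portions.

Digest 250 mg in 5 mL of trace metal grade nitric acid and 2 mL of 30% hydrogen peroxide, within the vessel maker's limits. Let the initial reaction subside in the hood before sealing, ramp to 190 °C over 20 minutes and hold for 15 to 20. Cool fully before opening, then make up to 50 mL and match your standards to the acid strength.

Include two blanks, a duplicate and a cereal flour certified for all three elements in each run. That makes about 75 digests, or four runs in a 24-place rotor at roughly 90 minutes each with handling. It fits a long day if you weigh everything and acid-wash your tubes beforehand, so check the rotor size now.

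If the rotor is too small, digest the whole set on your block instead. Leave samples in acid overnight, warm gradually to 120 °C under reflux caps for two to three hours, then cool, add peroxide and reheat until clear. Never let them dry, and check first that the reference flour gives about 90 to 110% recovery.

Finally, ask the analyst about selenium before starting. Unfortified barley usually needs ICP-MS with a collision or reaction cell, or hydride generation, and low-selenium grain may call for less dilution.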